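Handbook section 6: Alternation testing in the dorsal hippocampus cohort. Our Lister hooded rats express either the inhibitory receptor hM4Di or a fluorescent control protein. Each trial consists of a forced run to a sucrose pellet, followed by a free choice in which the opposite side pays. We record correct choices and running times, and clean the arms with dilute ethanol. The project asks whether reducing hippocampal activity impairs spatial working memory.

Schedule both stationary and rotated testing. Partly inhibited rats may score normally by recognizing an arm's appearance or texture, which ethanol leaves intact.

1. Use a symmetrical, rotatable cross maze among prominent landmarks. Always start from south and block north, so turning never relocates the start.
2. Give about twelve standard sessions of eight trials, then at least four drug-free rotation sessions, so novelty cannot explain a deficit.
3. On rotated trials, lift the rat after the sample and turn the maze 90° or 180° either way. Balance angle, direction, and sample side, with at most two identical values consecutively. Constant half turns would teach rats to revisit the same physical arm.
4. Bait and score the room location opposite the sample, so arm identity predicts nothing.
5. Match handling and delay, ideally near 10 seconds, because both affect accuracy.
6. Test both groups under counterbalanced ligand and vehicle to control for ligand effects. Confirm similar baselines and rotated control scores well above 50%.
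7. Test virus by drug within each task. Claim rotation specificity only with a three-way interaction, since differing significance does not establish differing effects.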